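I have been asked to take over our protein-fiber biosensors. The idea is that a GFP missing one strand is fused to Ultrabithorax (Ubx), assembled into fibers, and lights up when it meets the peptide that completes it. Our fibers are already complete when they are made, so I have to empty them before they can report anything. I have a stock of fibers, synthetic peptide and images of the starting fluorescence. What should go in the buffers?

I need to think about what the emptied sensor will touch. Ubx is positive, and the vacant pocket is ringed with negative residues. Acid with little salt is tempting because repulsion should drive the peptide out, but once I neutralize, that ring probably grips Ubx and shuts out new peptide. I could mistake a dead fiber for a nicely stripped one.

So the charges must be screened during refolding as well as stripping. I want 1.0–1.25 M NaCl in both. Half molar will not be enough, and 1.5 M leaves a glow that hides the response.

The simple route is to strip in 100 mM glycine-HCl at pH 2.0, then wash three times in 100 mM sodium phosphate at pH 8.0, with 1.25 M NaCl in each solution. I will then give the fibers 120 µM peptide overnight at 25°C in that phosphate buffer with 0.5 M NaCl.

The sticking is an inference from limited evidence, so I will keep some fibers without peptide and check that only the ones given peptide brighten.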